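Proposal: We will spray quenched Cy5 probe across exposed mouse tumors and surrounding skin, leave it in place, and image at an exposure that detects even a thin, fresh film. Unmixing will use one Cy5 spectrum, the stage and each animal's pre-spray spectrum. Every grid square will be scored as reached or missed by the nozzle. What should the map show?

Review: Native tissue fluorescence might be mistaken for dye, but the pre-spray spectra deal with that. I paused longer over two sources sharing one readout, as when fading color in a bacterial broth cancels the cloudiness of growth. Such mixing misleads when only one source is the thing you want. In activation imaging, intact probe glows and is counted as enzyme activity. That is why its spectrum, which can differ, is taken on skin and unmixed separately from the activated spectrum taken on tumor.

Your map, however, asks only where probe arrived, and either form proves arrival. Intact probe will certainly contribute, but it cannot light a square that holds no probe. Expect signal throughout the covered area, probably strongest over tumor, with gaps where none landed. Keep the single Cy5 spectrum and score the squares as proposed.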